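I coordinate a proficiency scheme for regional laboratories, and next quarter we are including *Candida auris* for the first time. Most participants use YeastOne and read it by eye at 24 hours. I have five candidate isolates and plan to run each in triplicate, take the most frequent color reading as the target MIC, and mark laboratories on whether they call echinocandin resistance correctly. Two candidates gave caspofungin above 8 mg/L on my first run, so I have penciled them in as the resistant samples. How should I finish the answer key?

Set the targets for all-pink caspofungin rows from visible growth, and confirm your two "resistant" samples before using them. Caspofungin can inhibit a wild-type isolate while its metabolism still colors every well. Triplicates could simply repeat that error, and you would penalize laboratories that got the answer right.

1. Rerun the candidates. If caspofungin changes color, use the first purple or blue well, even if pink returns above it.
2. If it never changes, use a magnifying mirror to locate the lowest concentration that roughly halves growth relative to the drug-free control. Assign an off-scale target only when there is none.
3. Score anidulafungin and micafungin by color alone, because growth endpoints miss more resistance there. Either one exceeding 0.25 mg/L suggests an *FKS1* mutation.
4. Sequence all five candidates and run reference microdilution, as that cutoff is a screen with a narrow evidence base.

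Ask participants to state their endpoint. Growth reading is subjective and outside the manufacturer's instructions, so give credit for referring a discordant isolate for confirmation.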